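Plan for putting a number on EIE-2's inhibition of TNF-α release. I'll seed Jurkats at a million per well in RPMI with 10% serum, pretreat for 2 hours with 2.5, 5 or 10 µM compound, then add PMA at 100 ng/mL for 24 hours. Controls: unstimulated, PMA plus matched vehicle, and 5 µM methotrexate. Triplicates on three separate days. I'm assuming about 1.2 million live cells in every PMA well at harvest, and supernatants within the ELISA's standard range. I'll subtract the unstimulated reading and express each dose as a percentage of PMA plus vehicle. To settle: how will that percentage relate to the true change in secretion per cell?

If this gave you a wrong number despite good controls, the first place I would look is the step from concentration per well to secretion per cell. A compound that killed cells or slowed their growth would lower TNF-α without inhibiting secretion. However, you assume 1.2 million live cells in every PMA well, from the same starting million. Cell number therefore cancels, and there is little room for growth histories different enough to matter.

The other step your controls cannot see is whether EIE-2 in the supernatant interferes with the ELISA, since neither vehicle nor methotrexate wells contain it. That would require a small molecule at 10 µM or less, in 10% serum, to disrupt tight antibody binding substantially. It is washed away before the enzyme reaction in a standard sandwich assay, so this is unlikely. Spiking the top dose into a TNF-α standard would settle it cheaply.

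Your percentage should therefore track the true per-cell change essentially one for one. Calculate 100 × (treated − unstimulated)/(PMA plus vehicle − unstimulated) within each day, using equal culture volumes. A result of 40% means that the average cell released about 40% as much PMA-induced TNF-α, which is 60% inhibition. Unstimulated cells may grow more, but their secretion is normally too low for that to disturb the subtraction. Describe the result as net accumulation over 24 hours, with no further cell-number correction needed.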